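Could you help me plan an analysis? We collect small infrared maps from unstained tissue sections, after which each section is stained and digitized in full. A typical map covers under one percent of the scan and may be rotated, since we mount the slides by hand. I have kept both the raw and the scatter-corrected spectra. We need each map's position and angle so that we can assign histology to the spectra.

Most people would cluster both images and take the position with the highest mutual information (MI). But MI rewards any predictable pairing, including a tissue cluster lying on glass. Although pure glass scores zero, a window mixing glass and tissue can beat the true site, even when background has its own class. The score itself has to favor background meeting background, so steps 1 and 4 matter most.

1. Give background the label 0 in both images. Threshold the integrated absorbance of your raw spectra, since scatter correction makes empty pixels look absorbing. In the scan, estimate the glass color, subtract it in optical density space, and mark near-white pixels.

2. Match the pixel sizes and run k-means on the foreground, beginning with eight spectral and ten stain clusters.

3. For each candidate placement, tabulate the joint label frequencies and calculate MI, including label 0. Record b, the fraction of pixels that are background in both images, and m, the fraction that are background in just one.

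4. Choose the placement with the highest restricted mutual information, RMI = MI + m·log(1−α) + b·log(1 + αm/b). Start at α = 0.25, keep one logarithm base, and set the final term to zero when b = 0. Tissue–background pairings now cost up to 0.42m bits, while any tissue cluster may still correspond to any other.

5. If rotation makes a full search too slow, score a coarse grid of shifts and angles, then repeatedly halve the spacing around the best candidates, leaving the images unchanged. Take each starting spacing from the peak width you get by registering the map against itself.

Finally, overlay internal structures, confirm that m is small, and check that the location holds with other cluster counts and with α between 0.2 and 0.4. Keep using the same section for both images, because serial sections and nonlinear deformation are untested.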